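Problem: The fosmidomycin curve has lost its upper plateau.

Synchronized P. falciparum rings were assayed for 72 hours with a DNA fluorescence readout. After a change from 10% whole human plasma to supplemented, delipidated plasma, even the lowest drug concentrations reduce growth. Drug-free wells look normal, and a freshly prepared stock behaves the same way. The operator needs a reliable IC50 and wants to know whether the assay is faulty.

**Likely cause.** The curve has probably moved below the old dilution range. Plasma at only 10% contains enough salvageable lipid, most likely geranylgeraniol, to sustain some protein prenylation under fosmidomycin. Expect delipidation to bring the IC50 down to about a third. Untreated parasites synthesize their own isoprenoids, so growth controls miss the difference. The effect does not require drug binding to plasma proteins.

**Remedy.** Repeat the assay as a matched comparison.

1. Prepare whole and delipidated plasma from each donation. Comparing unrelated donors can mask the shift.
2. Dialyze out the extraction solvent. Add palmitate and oleate at 30 µM each and cholesterol at 6 µM to the delipidated medium. These do not substitute for prenols.
3. Move the midpoint of the new series to the whole-plasma IC50 divided by three. Use nine twofold concentrations, from one sixteenth to sixteen times that midpoint, and adjust until both plateaus are visible.
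4. Test both media in the same run. Divide whole-plasma IC50 by delipidated IC50 within each donor, then take the geometric mean.

**Confirmation.** Use two controls to distinguish salvage from a preparation fault.

5. Add 5 µM geranylgeraniol to a separate series. Plan for an IC50 some ten to twenty times higher and raise the top dose accordingly. Farnesol rescues less strongly. This supplement is a sufficient dose, and smaller background amounts may still protect.
6. Where available, test a prenol kinase knockout, allowing for roughly tenfold greater sensitivity in plasma. It should lack rescue and barely respond to delipidation. If both lines shift alike, look for residual solvent or another cause.

**Reporting.** State the lipid source beside every IC50. Do not call delipidated medium prenol-free, since extraction may be incomplete and erythrocytes may contribute. Lipid-rich albumin also supports salvage. The threefold estimate has little backing across donors, strains or assay durations, so report your measured ratio, and do not extend it to other drugs or to patients.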